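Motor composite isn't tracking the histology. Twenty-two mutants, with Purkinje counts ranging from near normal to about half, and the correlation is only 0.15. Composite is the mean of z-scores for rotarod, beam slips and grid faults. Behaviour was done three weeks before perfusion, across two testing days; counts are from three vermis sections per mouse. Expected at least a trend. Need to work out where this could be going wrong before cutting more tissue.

My first suspect is the signs. Longer rotarod latency is better, while more slips and faults are worse, so averaging unflipped z-scores cancels much of the signal. I'll reverse rotarod, recompute, and expect a negative correlation with counts.

If the signs were already right, I'll check these in order:

- Rows may be mismatched, so I'll rejoin by mouse ID.
- One test or day may be adding noise. I'll plot each measure against counts, coloured by day, looking for ceilings, outliers and offsets. If the grid was inverted and faults include hanging by the forepaws, I'll rescore without those events, since better coordinated mice may do that more.
- Three sections may sample patchy loss poorly. I'll compare their agreement and recount blind, per millimetre of Purkinje layer in matched lobules.

I'll only cut more if sections disagree. With 22 mice, the 95% interval is roughly -0.3 to 0.55, so a moderate relationship remains possible.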